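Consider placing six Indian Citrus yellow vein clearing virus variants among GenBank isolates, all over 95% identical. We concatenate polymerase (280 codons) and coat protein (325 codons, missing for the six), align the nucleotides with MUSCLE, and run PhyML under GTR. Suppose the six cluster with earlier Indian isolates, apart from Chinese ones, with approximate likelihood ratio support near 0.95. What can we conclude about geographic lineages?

The missing coat protein leaves the six variants without just over half the alignment, which might seem enough to group them artificially. However, PhyML treats gaps as unknown states, so shared absence does not count as shared ancestry. Provided the polymerase segments align correctly, which is easy at this identity, their placement rests on 840 observed nucleotides.

High similarity could also leave too little signal. Yet divergence of a few percent gives roughly 10 to 40 differences between the more distant pairs, with little saturation. That can resolve a main split, consistent with support near 0.95, even if the finer branching remains uncertain.

Recombination could give the two genes different histories. Nothing here suggests that it has, and a polymerase-only tree would readily show whether the grouping depends on the references' coat protein sequences.

The result therefore supports placing the six, on their polymerase sequence, in a lineage with earlier Indian isolates that is distinct from the sampled Chinese ones. This is evidence of geographic structure among the available isolates. It does not establish where the virus originated, its direction of spread, or the ancestry of the unsequenced parts of the six genomes.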